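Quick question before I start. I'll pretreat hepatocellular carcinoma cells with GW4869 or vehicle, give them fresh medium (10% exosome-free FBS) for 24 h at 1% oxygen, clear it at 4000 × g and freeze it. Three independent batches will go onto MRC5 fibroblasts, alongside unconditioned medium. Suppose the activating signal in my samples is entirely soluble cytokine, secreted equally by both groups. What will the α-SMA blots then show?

I start with what reaches the fibroblasts. A 4000 × g spin removes cells and large debris but leaves both soluble proteins and small vesicles, and a single freeze should preserve most cytokine activity. If the activating signal is entirely cytokine and both groups secrete it equally, the two media deliver the same stimulus, however well GW4869 has suppressed exosome release.

I do wonder whether the drug could travel with the medium and act on MRC5 directly, since it is lipophilic and fibroblasts have neutral sphingomyelinase too. To lower α-SMA, it would probably need to remain at around micromolar levels. But this is a pretreatment followed by fresh medium. Assuming a typical 10 to 20 µM dose, I would roughly estimate that residual liquid leaves a few tenths of a micromolar at most, even without rinsing. Some cell-associated drug could leach out, but serum binding lowers the free concentration and the spin should remove much of any precipitate. I therefore doubt carryover would open a visible gap, and a couple of rinses at the medium change would make it less likely still.

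I also consider whether the baseline could hide the response, because MRC5 cells on plastic in 10% serum already express some α-SMA. They would have to be almost fully activated to mask it, whereas healthy, early-passage cultures normally have room to respond. The unconditioned medium will show where that baseline sits.

So I expect α-SMA to rise above the unconditioned control, and by about the same amount with medium from vehicle-treated and GW4869-treated cells, across all three batches. GW4869 will appear to have no effect on activation, which is the correct result for a signal that does not depend on exosomes.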